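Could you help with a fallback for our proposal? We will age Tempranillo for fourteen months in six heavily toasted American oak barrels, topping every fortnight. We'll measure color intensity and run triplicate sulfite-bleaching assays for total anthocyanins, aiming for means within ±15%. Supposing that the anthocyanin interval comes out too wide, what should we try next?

I'd begin with the fact that your value is what is left after a large correction. Whenever a correction consumes most of a measurement, slight differences between specimens loom large in the corrected result. Repeating the readings only pins down those same differences more exactly.

Your correction is the scaled sulfite-resistant color, removed from total color in acid, and its share grows as the wine ages. A wide interval could thus lead you to blame the cooper or the technician when both have done well.

In new medium-toast French oak, this assay can give a between-barrel coefficient of variation (CV) of 30–50% after a year, roughly tenfold that of color intensity. The shrinking remainder is probably involved. I suspect the same for your wood and toast, but you would have to measure it.

Keep the barrel samples separate. Square the observed CV of their means, subtract one third of the squared assay CV, and take the square root. If the figure hardly falls, further replicates are wasted. At 37%, your target would need about 26 barrels.

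Before budgeting for those or dropping anthocyanins, put the same six samples through HPLC or a pH-differential assay. CVs of 3–10% are possible with these in other wines, though the evidence is thin and the difference unexplained. Write that comparison in as your fallback, and switch if it gives 10% or less, since about five barrels would then suffice.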